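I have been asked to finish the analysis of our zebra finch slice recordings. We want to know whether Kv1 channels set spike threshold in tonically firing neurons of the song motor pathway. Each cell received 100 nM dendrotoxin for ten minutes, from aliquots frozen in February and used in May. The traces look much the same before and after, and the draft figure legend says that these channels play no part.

That legend could mistake weak toxin for unimportant channels. Dendrotoxin may fade within weeks, even when properly frozen. The suggested four-week limit rests on thin evidence, so I will test our batch, through our tubing, on rodent Purkinje cells, where spontaneous inhibitory currents should increase. If it fails, I will repeat with fresh toxin. Even real block may lower threshold by just 1.5 to 4 mV, which depolarization can hide. I therefore need spikes recorded with steady current restoring the control interspike voltage. Until then, my legend will say "inconclusive."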